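Electrodeposition is meant to wrap living bacteria in gel, using an oxidized mediator to crosslink a polymer. With little mediator, current flows but hardly any gel forms, probably because the cells consume the oxidized form first.

Similarly, cells engineered to make extra cystine transporter tend to import less than their protein level predicts, probably because other transporters compete for a partner needed to reach the surface. Both processes fall short when an ingredient has other takers.

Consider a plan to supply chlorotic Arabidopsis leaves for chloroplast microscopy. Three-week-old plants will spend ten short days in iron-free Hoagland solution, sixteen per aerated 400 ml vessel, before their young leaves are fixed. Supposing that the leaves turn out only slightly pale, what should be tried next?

Here sixteen takers divide every ingredient, so anything driven by those ingredients may weaken. The counterparts of the mediator and the partner are, unexpectedly, manganese and zinc. They enter through the uptake system that iron starvation induces, and appear to cause part of the chlorosis. Crowded plants accumulate less and remain greener, so adding plants to exhaust trace iron would backfire.

Repeat with one plant per 400 ml, or at most four if space is tight, and obtain more tissue by adding vessels. Keep manganese and zinc at full strength, since diluting both also relieves yellowing. Compare young-leaf chlorophyll with iron-fed controls at the same density. If it stays high, measure leaf manganese, zinc and iron before blaming contamination.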